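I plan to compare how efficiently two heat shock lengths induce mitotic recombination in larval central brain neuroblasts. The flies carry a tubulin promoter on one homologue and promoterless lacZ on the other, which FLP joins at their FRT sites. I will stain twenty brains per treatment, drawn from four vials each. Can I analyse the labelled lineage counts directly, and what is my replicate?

You are equating a label with an event, which fails if something else yields the same label. That is how staphylococci native to a mouse get counted as an experimental strain with the same sequence type.

MARCM has this trouble in your very tissue. Neuroblasts often silence tub-GAL80 heritably and light up without recombining, so those clones need independent genotyping and a background estimate. That route, however, requires a repressor whose silence turns the label on. Your flies have none. Their lacZ has no promoter until recombination supplies one, and silencing cannot assemble a gene.

So count labelled lineages as recombinants. Sum both lobes for each brain, keep the zeros, and compare treatments in a count model with vial as a random effect, since the vial is what receives the heat shock.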